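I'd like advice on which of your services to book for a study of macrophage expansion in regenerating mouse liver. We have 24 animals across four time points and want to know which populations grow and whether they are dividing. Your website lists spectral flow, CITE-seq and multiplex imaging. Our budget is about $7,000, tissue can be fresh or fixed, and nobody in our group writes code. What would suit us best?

I'd book spectral flow on fresh tissue for all 24 animals, and fix a piece of every liver for possible imaging. Flow measures both population size and division in each mouse, and you can analyse it in FlowJo or similar software without code. Your budget allows about $290 per animal, so get a quote covering antibodies, panel setup, instrument time and analysis help. I'd aim to hold back about a quarter for imaging.

A good panel is a viability dye, CD45, CD11b, F4/80, CD64, MerTK, TIM4, VSIG4, Ly6C, CCR2, CD11c, MHCII, Ly6G, Siglec-F and CD31. This separates resident Kupffer cells, monocytes and recruited macrophages from dendritic cells, granulocytes and endothelium. Some dendritic cells carry F4/80 and could be mistaken for dividing macrophages, so define macrophages by CD64 and MerTK together and score each population separately. For division, inject EdU at about 50 mg/kg intraperitoneally two hours before each harvest, and add Ki67. A short pulse mostly marks cells dividing in place, before many labelled monocytes arrive from marrow. Standard click chemistry damages PE and its tandems, so add those antibodies afterwards.

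Weigh the whole liver and the piece you digest, and add counting beads to get absolute numbers, because percentages mislead when monocytes flood in. Pilot the collagenase digest on two spare mice, and keep unstained cells at each time point, as liver autofluorescence changes with injury. Make sure one group is an uninjured or sham baseline, and harvest at the same time of day.

Spend the remainder on a small imaging panel of IBA1, CLEC4F, Ki67 and a nuclear stain at baseline and the peak. Kupffer cells are recovered poorly by digestion, so sections are a useful check on the counts, and QuPath handles them without coding. Make multiplex imaging your main method if location matters most, or if you can't deliver fresh tissue on harvest days.

I'd skip CITE-seq here. It is best for discovering unknown populations, but your budget would cover only a few samples and you'd need bioinformatics support. To get started, send us your injury model and harvest dates before treating any animals.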